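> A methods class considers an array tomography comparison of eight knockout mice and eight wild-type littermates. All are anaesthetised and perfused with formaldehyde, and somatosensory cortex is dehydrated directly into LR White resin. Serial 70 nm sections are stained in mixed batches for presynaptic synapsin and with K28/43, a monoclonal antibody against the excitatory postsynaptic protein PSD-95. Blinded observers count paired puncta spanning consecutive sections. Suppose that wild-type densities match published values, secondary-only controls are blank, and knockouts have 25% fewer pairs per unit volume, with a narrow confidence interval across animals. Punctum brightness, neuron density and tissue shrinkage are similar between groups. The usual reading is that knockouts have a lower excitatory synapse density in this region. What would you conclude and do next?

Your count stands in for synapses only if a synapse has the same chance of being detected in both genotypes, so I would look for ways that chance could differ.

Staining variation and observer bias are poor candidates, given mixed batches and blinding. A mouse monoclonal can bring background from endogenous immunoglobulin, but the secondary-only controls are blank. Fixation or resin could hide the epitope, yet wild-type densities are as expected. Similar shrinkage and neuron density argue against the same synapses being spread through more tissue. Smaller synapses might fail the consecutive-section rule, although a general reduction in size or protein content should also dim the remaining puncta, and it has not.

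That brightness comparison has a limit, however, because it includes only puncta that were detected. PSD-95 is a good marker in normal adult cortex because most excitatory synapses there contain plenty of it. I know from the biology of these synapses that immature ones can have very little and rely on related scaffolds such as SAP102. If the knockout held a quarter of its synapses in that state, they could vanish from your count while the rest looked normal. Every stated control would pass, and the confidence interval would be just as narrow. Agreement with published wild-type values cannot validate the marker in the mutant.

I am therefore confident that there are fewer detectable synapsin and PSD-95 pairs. Does anything here favour altered composition over fewer synapses? That account needs a quarter of the synapses to fall below detection while the remainder keep their normal brightness. PSD-95 content varies continuously among synapses, so I would expect a broad delay in maturation to leave many of them dimmer but still visible. A sharply separate, unlabelled subset is possible, but nothing you have described predicts one. It is the ordinary limit of counting any structure by its markers, and stating how synapses were defined covers it.

Nor does the preparation give the antibody a reason to behave differently between groups. Both are mouse cortex, perfused with formaldehyde and embedded in the same way. The normal wild-type density shows that K28/43 works in that material, and the similar brightness indicates that it labels knockout tissue comparably. With eight animals per group and a narrow interval across animals, chance is also a poor explanation.

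I would accept the usual reading. Report that the knockouts have about 25% lower excitatory synapse density in somatosensory cortex, measured as paired synapsin and PSD-95 puncta. Then move on to the functional consequence by recording miniature excitatory currents in the same region, where I would expect a lower frequency unless release from the remaining synapses compensates.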